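A four-microlitre drop can make a loosely held protein look firmly attached. At pH 5.5, tagged protein drains off a nickel sensor in a tube, yet in the drop the signal holds level, probably because freed molecules accumulate and bind again.

A respiration chamber can make unequal mitochondria look alike. After α-ketoglutarate and malate, their succinate consumption is depressed and group differences can vanish, probably because the product oxaloacetate inhibits them. In both measurements, an apparent property of the sample may really reflect what has collected around it.

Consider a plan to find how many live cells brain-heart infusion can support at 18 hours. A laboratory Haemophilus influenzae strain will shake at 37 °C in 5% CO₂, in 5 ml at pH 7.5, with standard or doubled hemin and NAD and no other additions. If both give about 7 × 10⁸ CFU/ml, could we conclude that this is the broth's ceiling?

Each culture, like the drop and the chamber, keeps what is released into it. Both will acidify, so their agreement may reflect a shared handicap, as it does in the mitochondria. It would show that extra supplements don't help under these conditions, but would put the ceiling too low.

The same broth started at pH 9.0 supports good growth and about four times that viable count, probably because the added base offsets acidic waste. The plan should therefore extend well above the usual growth optimum. Adjust autoclaved broth to 7.5, 8.5 and 9.0, filter, and add 10 µg/ml hemin and 2 µg/ml NAD immediately before inoculation. On three days, record final pH and plate counts at 18 hours. Select the start with the highest count, and report it as the best tested.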